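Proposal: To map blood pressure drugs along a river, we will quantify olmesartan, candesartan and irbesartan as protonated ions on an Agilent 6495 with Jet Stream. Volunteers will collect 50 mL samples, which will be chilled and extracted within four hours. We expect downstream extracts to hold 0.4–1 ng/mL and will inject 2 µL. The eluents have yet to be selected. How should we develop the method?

Review: Many readers will worry about degradation in volunteers' bottles, but chilling and prompt extraction leave little opportunity for it.

What remains is a choice that appears to make itself, since a protonated ion seems to call for an acidic eluent. Knowing which ion a compound forms does not tell us which solution yields most of it. That varies by class, and a plausible choice tends to escape testing because it still produces peaks.

Formic acid would produce peaks here, but possibly at a tenth of their attainable size. Downstream sites could drop below quantification, making the affected stretch look too short.

The authors should begin with 1 mM ammonium fluoride, which on this source lifts most sartans roughly tenfold over 0.1% formic acid. The 20–40% differences for negative-mode herbicides and perfluorinated acids give no hint of this, and its cause is unknown. As only one laboratory's experience supports it, measure each drug's area ratio with replicate 5 ng/mL standards, flushing between eluents and allowing for shifted retention. Accept the eluent once the weaker transitions reach a signal-to-noise ratio of 10 below 0.4 ng/mL, in spiked river extract as well as solvent.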